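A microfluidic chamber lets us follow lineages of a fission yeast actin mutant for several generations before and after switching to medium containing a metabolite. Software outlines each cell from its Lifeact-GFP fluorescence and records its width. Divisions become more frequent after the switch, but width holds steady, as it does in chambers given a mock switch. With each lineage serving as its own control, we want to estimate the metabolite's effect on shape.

Write width as baseline − R − S + I. Here R is narrowing by Lifeact, S is narrowing by the metabolite, and I is their overlap. Subtracting after from before cancels R but leaves S − I. Pairing therefore gives zero if Lifeact has already supplied the available correction.

To recover S, load untagged mutants alongside tagged ones, include wild types, and outline everything in brightfield. Untagged narrowing minus tagged narrowing estimates I. Report its confidence interval across independent runs, since evidence for such masking is sparse. If baseline or response differs, use the untagged estimate.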